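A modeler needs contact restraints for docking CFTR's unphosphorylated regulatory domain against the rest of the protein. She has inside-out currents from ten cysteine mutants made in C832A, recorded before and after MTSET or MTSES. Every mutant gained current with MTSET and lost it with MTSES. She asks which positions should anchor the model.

Reagent reaches the whole cytoplasmic face, including native cysteines. Assuming effects multiply, I(after) = I(before) × B × S, where B represents background and S the introduced site. Therefore S = F(mutant)/F(C832A), with F = I(after)/I(before).

For MTSET, B is roughly two to three, with or without PKA. Even persistent tripling thus leaves S near one, whereas fifteenfold gives about five. Consider restraints only where S significantly exceeds one.

With 50 µM MTSES, strong irreversible inhibition makes B too small for reliable division, so exclude those records.

Reports conflict, so measure both backgrounds yourself.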